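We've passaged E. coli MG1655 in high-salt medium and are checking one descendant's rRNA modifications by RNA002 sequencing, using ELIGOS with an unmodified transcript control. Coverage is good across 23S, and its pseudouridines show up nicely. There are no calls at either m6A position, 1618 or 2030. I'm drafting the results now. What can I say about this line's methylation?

Judge those two positions separately, against what wild type shows at each. A1618 is normally missed even when methylated, so write "undetermined". A2030 is normally detected, so its absence suggests reduced RlmJ methylation. Blaming poor m6A detection would bury that lead.

Other groups have had mixed results, so put your starting stock through the same pipeline and inspect five nucleotides either side of A2030 in both strains. If only the ancestor is called, and the descendant's error rate has fallen towards the transcript's, sequence rlmJ with its promoter and confirm by SELECT.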